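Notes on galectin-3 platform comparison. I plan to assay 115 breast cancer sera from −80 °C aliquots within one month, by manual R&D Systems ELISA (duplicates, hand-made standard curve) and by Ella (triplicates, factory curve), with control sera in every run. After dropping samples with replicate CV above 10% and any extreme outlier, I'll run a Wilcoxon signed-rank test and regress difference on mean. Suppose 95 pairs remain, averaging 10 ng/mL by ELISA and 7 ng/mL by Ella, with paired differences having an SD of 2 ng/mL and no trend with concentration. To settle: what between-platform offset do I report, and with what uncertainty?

Report that Ella reads 3.0 ng/mL lower than the manual ELISA, with a 95% confidence interval of about 2.6 to 3.4 ng/mL. The standard error is 2/√95, or 0.205 ng/mL, and the interval extends 1.99 standard errors either side. The Wilcoxon test should be overwhelmingly significant.

Could the replicate scatter allowed by my 10% CV limit have produced this gap? Even with every sample at that limit, the error would be roughly 0.7 ng/mL on an ELISA duplicate mean and 0.4 ng/mL on an Ella triplicate mean, or 0.8 ng/mL on their difference. That scatter goes in both directions, so over 95 pairs it shrinks to roughly 0.08 ng/mL, against an offset of 3. It is also already included in the observed SD and therefore in the confidence interval. It cannot explain the offset and needs no further allowance.

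Because the difference shows no trend with concentration, a single absolute offset describes the measured range. It amounts to 30% of the ELISA mean, but I should quote it in ng/mL.

For individual sera, the 95% limits of agreement are 3.0 ± 1.96 × 2, or about −0.9 to 6.9 ng/mL, calculated as ELISA minus Ella. I will show the offset and these limits on a Bland–Altman plot, state that 95 of 115 pairs were retained, and conclude that raw values from the two platforms are not interchangeable.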